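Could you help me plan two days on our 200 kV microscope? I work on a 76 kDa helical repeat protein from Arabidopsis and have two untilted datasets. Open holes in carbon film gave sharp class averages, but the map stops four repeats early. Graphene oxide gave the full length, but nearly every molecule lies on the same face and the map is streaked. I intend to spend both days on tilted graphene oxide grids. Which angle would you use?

Before tilting, which costs signal, search the open-hole data. The short map reflects most particles, but a minority may retain every repeat and show the views you lack.

Process the graphene oxide set separately to learn what the terminal repeats look like. Then restore all open-hole particles, including rejects. **Remove the crowded classes of short molecules and repeat 2D classification with more classes**, varying the number until no new complete views appear. Keep even tiny classes showing helices and the terminal repeats. Select in 2D, since 3D classification may separate the forms less accurately.

If their orientations complement those on graphene oxide, merge the intact sets, remove duplicates and refine. Check directional resolution and helix count, and select more strictly if the repeats fade.

Evidence for this approach is limited, so measure your own yield. If useful views are scarce, spend your session untilted on thin, unsupported ice. If they are absent, test 30–35°, continuing only if new, detailed views improve the map.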